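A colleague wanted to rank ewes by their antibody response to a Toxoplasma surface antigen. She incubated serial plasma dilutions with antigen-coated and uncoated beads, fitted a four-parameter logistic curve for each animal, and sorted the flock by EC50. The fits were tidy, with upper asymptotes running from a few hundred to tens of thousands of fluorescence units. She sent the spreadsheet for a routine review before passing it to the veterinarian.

The ranking needs redoing, because it ignores the column of upper asymptotes. Each ewe has been measured against half of her own maximum. A faint curve and one a hundred times taller therefore tie whenever they bend at the same dilution. Those plateaus cannot all be one assay ceiling, and their heights may reflect antibody level much better than their midpoints do.

The existing wells are enough for the repair. Subtract the uncoated-bead readings, plot signal against log dilution without normalizing, and sum the trapezoid areas over the same interval for every ewe. Sort by that area. Refitting with a common maximum would impose a ceiling that the data contradict.

Next, try log(coated / uncoated) at one reproducible dilution near the top of the curves, starting with 1/100. This approach has narrow supporting evidence, so test some weak and strong plasmas in an independent quantitative assay. Compare Spearman correlations and look for flattening among the strongest animals before releasing the list as a semiquantitative ranking.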